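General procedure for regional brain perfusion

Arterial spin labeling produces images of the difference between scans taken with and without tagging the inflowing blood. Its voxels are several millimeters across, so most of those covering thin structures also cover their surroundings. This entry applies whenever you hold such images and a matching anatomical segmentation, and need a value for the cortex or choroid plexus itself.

Cerebrospinal fluid carries label even at routine delays. Assuming otherwise raises gray matter estimates by approximately 10% and plexus estimates by approximately 30%.

1. Build a design matrix of gray, white and fluid fractions for each 5×5 window, so every source is represented.
2. Fit the difference values by least squares and keep the gray coefficient, which represents the tissue you want.
3. Never interpret the fluid coefficient as exchange, because arteries contribute to it.
4. Compare against a fit lacking fluid, since validation is limited. Expect disagreement mainly around ventricles and sulci.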